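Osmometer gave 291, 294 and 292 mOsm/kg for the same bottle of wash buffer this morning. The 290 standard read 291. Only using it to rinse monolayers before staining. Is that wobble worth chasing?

No, that's normal repeatability. Your readings average about 292 mOsm/kg and span only 3, or about 1%, and the standard is within 1 of its stated value. The buffer is comfortably isotonic, and your monolayers won't notice a difference that small. Record 292 and go ahead with the rinses.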